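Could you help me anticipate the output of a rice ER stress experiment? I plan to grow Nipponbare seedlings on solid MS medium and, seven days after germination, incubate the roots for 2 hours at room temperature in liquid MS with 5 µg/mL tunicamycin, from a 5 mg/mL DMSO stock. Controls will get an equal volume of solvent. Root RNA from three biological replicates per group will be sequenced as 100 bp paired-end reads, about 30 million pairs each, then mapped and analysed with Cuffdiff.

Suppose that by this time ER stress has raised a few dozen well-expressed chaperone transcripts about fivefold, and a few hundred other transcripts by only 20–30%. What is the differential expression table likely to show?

I'll start with the solvent. Going from 5 mg/mL to 5 µg/mL is a thousandfold dilution, giving 0.1% DMSO in both groups. Its effects over two hours should be small, and they largely cancel, as do those of moving the roots into liquid. To distort the comparison, it would have to interact strongly with tunicamycin, which is unlikely at that concentration.

Next I compare the changes with the noise. Thirty million pairs should give a moderately expressed gene hundreds of fragments and an abundant chaperone thousands. At 500 fragments, counting noise is about 4–5%, whereas variation between root samples might be roughly 15–20%. Depth is therefore adequate, and biological variation sets the limit. With three replicates per group, I estimate a standard error of roughly 0.2 on the log2 fold change.

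A fivefold rise is 2.3 log2 units, more than ten standard errors. A 20–30% rise is only 0.26–0.38, or about one to two. After correction across some 25,000 expressed genes, a change will probably need around three and a half standard errors, corresponding to roughly 1.6-fold. Unusually tight replicates would recover more of the small changes, but probably not most. A few dozen induced transcripts should not upset Cuffdiff's default geometric normalisation.

I expect a short significant list, probably dozens of genes, dominated by the strongly induced chaperones, with log2 changes near 2.3 and low q-values. Most of the few hundred modest responders should show small positive estimates but be marked not significant. The few that pass will tend to have overestimated changes, and a twofold filter would remove nearly all of them. I would read the table as capturing the strong core of the early response, without treating the other genes as unresponsive. Testing predefined ER stress gene sets could reveal their collective shift.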